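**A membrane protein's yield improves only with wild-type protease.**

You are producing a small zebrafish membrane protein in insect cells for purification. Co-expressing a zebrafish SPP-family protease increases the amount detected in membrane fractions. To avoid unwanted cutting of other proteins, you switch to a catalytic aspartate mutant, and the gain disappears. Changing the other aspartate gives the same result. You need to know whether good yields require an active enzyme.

**The mutations may have removed a binding site.** Catalytic aspartates can help an intramembrane protease hold a partner and spare it from degradation without cutting it. Either substitution can break that contact, even when the enzyme is plentiful and correctly located. An inactive helper may still work if you leave those residues alone.

**Follow these steps to find out.**

1. Disable the enzyme through its conserved PAL motif. This is the essential change. Try several substitutions, and select one that has normal levels and localization but no detectable activity.
2. Set up parallel cultures with empty vector, wild type, both aspartate mutants and the PAL variant. Include a cleavage-competent substitution near an aspartate to reveal local disruption. Check them all against an established substrate.
3. Normalize the yields and compute R = (mutant − vector)/(wild type − vector). Zero means no benefit and one means the full benefit. Use replicates to put an interval on R, since failure to differ significantly from wild type does not show equal performance.
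4. Immunoprecipitate your product and compare associated protease, adjusting for how much product came down. Use a related protease from the same compartment to check specificity.

**Read yield and binding together.** Any inactive variant with R close to one shows that you can do without proteolysis. If the PAL variant works while the aspartate variants neither help nor bind, active-site protection is the favored explanation. If all of them bind but none helps, cleavage is probably needed. If none binds or helps, the cause is unresolved, because PAL changes can also damage binding.

**Confirm the explanation before relying on it.** Its support comes from a single protein pair without a structure. See whether your product blocks substrate cleavage by this protease while sparing its relative, and check transcript levels and protein decay. Any claim about the fish itself also requires work on endogenous proteins.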